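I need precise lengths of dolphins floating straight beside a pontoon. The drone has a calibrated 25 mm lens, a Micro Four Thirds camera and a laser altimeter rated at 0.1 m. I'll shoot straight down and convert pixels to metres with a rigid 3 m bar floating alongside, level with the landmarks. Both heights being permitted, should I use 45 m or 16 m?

Working close makes me wary, because a fixed error in range looms larger as the range shortens. Laser-scaled dolphin lengths are two to three times less precise from 16 m than from 40–50 m, probably because the effective height error is 0.3–0.4 m, well beyond the rating.

But that requires the height reading to enter the calculation, and mine never does. I divide dolphin pixels by bar pixels and multiply by 3 m. Both lie at the same level in the same frame, so height cancels, whatever the laser says. Climbing would only cost me pixels on both. I'll fly at 16 m and take the extra detail.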